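A glowing spine on a PET scan is easily read as proof that injected, radiolabelled cells have settled there. Yet dying cells release their radioactive metal, which circulates and lodges in bone, exaggerating how many arrived.

Similarly, natural killer cells cultured with activated T cells pick up CD3, a T cell marker, and are wrongly discarded as T cells during analysis. Both labels remain detectable after parting from their owners.

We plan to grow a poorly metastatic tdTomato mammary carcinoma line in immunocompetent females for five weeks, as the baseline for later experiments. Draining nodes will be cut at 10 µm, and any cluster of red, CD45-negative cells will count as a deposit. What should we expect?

This rule trusts a long-lived label to have stayed put. Released label builds up wherever something retains it. Here tdTomato is the metal, and follicular dendritic cells (FDCs) are the bone, while their borrowed identity recalls the killer cells. Expect more positive nodes than metastatic ones.

FDCs gather tumour-derived tdTomato even in metastasis-free nodes. They are CD45-negative and form networks, so they satisfy both scoring criteria. Score as follows instead.

1. Collect all groups at matched primary tumour sizes.
2. Stain at least three separated levels for CD21/35 and IgD, with DAPI.
3. Exclude red signal following CD21/35-bright networks in follicles, and puncta within macrophages.
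4. Working blinded, count only the remaining intact, nucleated cells with red cytoplasm.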